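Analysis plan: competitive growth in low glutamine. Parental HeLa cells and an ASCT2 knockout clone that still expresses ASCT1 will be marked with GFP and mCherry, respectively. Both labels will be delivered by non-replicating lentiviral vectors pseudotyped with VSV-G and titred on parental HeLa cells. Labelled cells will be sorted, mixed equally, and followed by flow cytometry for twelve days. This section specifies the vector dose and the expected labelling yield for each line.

Both lines will be dosed from the parental titre at a multiplicity of infection (MOI) of 0.5. The expected positive fraction is 1 − exp(−MOI), or about 39%, and will be recorded at sorting. A separate dose pilot would be necessary if the knockout removed the envelope's main receptor. That happens with the BaEV envelope, for which human ASCT1 is so poor a substitute for ASCT2 that effective titre can fall a thousandfold. These vectors carry VSV-G, which enters independently of either transporter, so no receptor correction will be applied.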